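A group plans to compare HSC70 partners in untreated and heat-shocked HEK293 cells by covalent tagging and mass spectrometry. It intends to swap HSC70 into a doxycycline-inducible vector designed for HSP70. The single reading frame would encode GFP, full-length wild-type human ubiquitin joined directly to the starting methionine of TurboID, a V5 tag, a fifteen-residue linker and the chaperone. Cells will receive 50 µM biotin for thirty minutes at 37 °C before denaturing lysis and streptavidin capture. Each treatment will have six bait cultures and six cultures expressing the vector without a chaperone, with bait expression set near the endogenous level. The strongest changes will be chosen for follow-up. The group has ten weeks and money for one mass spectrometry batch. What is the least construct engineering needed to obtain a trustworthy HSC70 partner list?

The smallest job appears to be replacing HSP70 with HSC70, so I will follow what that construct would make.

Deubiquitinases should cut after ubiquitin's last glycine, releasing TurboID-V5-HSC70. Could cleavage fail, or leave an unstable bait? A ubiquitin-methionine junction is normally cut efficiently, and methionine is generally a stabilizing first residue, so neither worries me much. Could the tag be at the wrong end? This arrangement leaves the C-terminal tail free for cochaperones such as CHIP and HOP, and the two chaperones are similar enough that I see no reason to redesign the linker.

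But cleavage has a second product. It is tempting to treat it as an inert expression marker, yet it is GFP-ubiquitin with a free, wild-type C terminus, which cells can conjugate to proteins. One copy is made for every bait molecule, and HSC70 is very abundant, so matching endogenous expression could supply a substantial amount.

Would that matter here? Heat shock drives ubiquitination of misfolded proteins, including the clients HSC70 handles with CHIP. But those clients are ubiquitinated with or without this vector, from a large pool that the cell regulates. GFP sits on ubiquitin's amino terminus, leaving its conjugating end and lysines available, and every culture makes the same by-product, controls included. I have no specific reason to expect it to change which proteins lie near HSC70.

Could it cost me the partners themselves? I would worry if ubiquitin were the link between bait and partner, because chains built on it might destroy both together. Here it has already left the bait, and the mark I purify is biotin attached directly to each neighbour. Mutating or deleting ubiquitin would give me the same TurboID-V5-HSC70 protein, while obliging me to remake the control as well.

So I would only exchange the chaperone coding sequence, keeping HSC70's natural C terminus and using the existing control vector. Before the single batch, I would run the usual pilot blots for processed bait near the endogenous level and for biotinylation in both treatments. I am confident that no further engineering is needed, and fairly confident that six replicates will reveal the strongest changes in proximity partners.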